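When you test whether a membrane protein reaches the cell surface, you usually read weak lysine-directed biotinylation as poor trafficking, especially if a close ortholog labels well. Yet mouse TMC1-mCherry carrying a Fyn lipidation tag labels only weakly with Sulfo-NHS-SS-Biotin, although confocal imaging places it at the surface. It also produces mechanosensitive currents, which are absent without the Fyn tag.

This holds in PIEZO1-knockout HEK293T cells, and whether it extends to other cells or reagents isn't established. Fyn-tagged mouse TMC2-mCherry and human TMC1-tdTomato-HA both label well, so biotinylation remains a good test for them.

One guess, based on predicted structures, is that the reagent cannot reach mouse TMC1's extracellular lysines. Six of the seven would lie too close to the membrane in both species, and the seventh, K482, would be blocked by a salt bridge that human TMC1 lacks.

Before relying on biotinylation, check your exact construct. Look for free extracellular lysines in its predicted structure. If you have a version of the same protein, from the same species, that is known to reach the surface, confirm that it labels. Then biotinylate and image your construct beside a control that stays inside the cell, such as TMC1 without the Fyn tag.

For imaging, quantify confocal colocalization with a plasma membrane marker such as EGFP-CAAX, using the Manders coefficient. This clearly separates Fyn-tagged mouse TMC1 from the retained control. Expect about half of the marker signal, on average, to overlap Fyn-tagged mouse TMC1 or TMC2, against 1% or less without the tag. That figure is not the share of your protein at the surface, and overlap does not prove membrane insertion.

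Confirm the imaging by isolating plasma membranes and blotting them. This fraction holds more mouse TMC1 with the Fyn tag than without it. The retained control also gives a signal, so read the result as a relative increase.

If biotinylation clearly separates your construct from the control, keep using it. If neither biotinylation nor imaging separates them, suspect poor delivery. If only imaging does, keep the construct while you confirm by fractionation, and stain an extracellular epitope on intact cells if your conclusion depends on actual insertion.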